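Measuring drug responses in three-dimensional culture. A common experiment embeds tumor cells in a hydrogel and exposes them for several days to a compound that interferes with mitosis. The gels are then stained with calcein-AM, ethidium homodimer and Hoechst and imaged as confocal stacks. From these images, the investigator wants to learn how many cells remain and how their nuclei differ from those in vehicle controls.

Begin by outlining cell bodies in the calcein channel, without using nuclei as seeds. Some treatments, such as high-dose FDI-6, can leave about half the cells without a Hoechst-visible nucleus, and the dead-cell dye may not mark them. A nuclear count silently omits these cells, while counting fragments separately inflates the tally of others.

Add ethidium-positive cells to the list of bodies, and flag any seen only in transmitted light. Report inseparable clusters separately as colonies. Next, segment DNA independently, assign each piece to its enclosing body, and classify each cell's nucleus as intact, fragmented or undetectable.

For every gel, give total cells, the fragmented fraction, and f = cells without a detectable nucleus / all cells. Always print f beside nuclear size and shape, which describe only the remaining 1 − f.

Evidence for the size of this effect is limited to one compound, so check your own conditions by blinded manual counting. Controls should give f near zero. Before concluding that DNA is gone, confirm with another DNA dye or lamin staining after fixation.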